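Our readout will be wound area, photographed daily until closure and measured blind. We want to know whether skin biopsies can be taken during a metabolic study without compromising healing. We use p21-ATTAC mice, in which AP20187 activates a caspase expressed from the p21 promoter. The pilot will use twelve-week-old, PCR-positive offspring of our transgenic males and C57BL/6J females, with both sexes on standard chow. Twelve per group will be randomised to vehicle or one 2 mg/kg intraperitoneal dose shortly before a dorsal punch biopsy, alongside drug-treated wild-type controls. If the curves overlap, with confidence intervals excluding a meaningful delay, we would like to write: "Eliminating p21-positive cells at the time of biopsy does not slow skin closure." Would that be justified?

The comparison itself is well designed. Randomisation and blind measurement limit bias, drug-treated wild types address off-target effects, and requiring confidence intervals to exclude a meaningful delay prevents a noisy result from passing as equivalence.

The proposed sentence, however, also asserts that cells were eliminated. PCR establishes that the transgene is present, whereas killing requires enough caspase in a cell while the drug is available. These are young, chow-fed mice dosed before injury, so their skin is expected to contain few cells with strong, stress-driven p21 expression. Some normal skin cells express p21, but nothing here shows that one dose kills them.

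The biopsy should itself produce p21-positive cells, so what matters is whether these particular mice make enough caspase to lose them. Transgenic males bred to C57BL/6J females can give only heterozygous carriers. If one allele leaves the enzyme below a lethal level, the pilot would deliver a very precise null result with the cells still alive.

The pedigree raises that doubt without resolving it, since many transgenes work well in one copy. It took an experiment to find that heterozygotes may show no healing delay after one 2 mg/kg injection, whereas homozygotes can lag during the first few days. Support for this is limited and varies between labs, and the dosage explanation remains an inference. It has to be checked in this colony.

I would not write the proposed sentence from this design, which can speak only to the drug's effect on closure in single-copy carriers. Breed confirmed homozygotes and add them as drug and vehicle groups, keeping the dose and timing unchanged and concentrating on the first three days. Collect wound edges from a satellite set of both genotypes a day after biopsy, and claim elimination only where p21 staining shows that cells were actually lost.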